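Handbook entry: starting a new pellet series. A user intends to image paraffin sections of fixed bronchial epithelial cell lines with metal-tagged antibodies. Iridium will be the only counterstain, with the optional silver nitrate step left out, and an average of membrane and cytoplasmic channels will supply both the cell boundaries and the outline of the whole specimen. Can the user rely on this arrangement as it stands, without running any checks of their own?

The staining choice can be relied on to prevent mixed silver–iridium flakes without a test. The whole-specimen outline needs one check, for coverage, which uses the images you will collect anyway.

1. **Keep silver out, as planned.** In paraffin sections of fixed epithelial pellets, iridium followed by a Tris-buffered saline (TBS) wash and 10 µM silver nitrate gives flakes that contain both metals. They confound the silver outline and show in the iridium channel. The stains probably precipitate together, but omission works whatever the mechanism, since a mixed flake needs silver.

2. **Use your normal iridium stain and washes.** The flakes are no reason to change either, and you need no extra sections to demonstrate their absence.

3. **Select cytoplasmic and membrane channels that stained well.** Weak channels contribute mostly noise once they are rescaled.

4. **Scale and average them.** Set each channel's 0.5th percentile to 0 and its 99.5th percentile to 1, then take the mean at every pixel. This keeps one bright marker from overwhelming the rest.

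5. **Pair the composite with a nuclear channel for segmentation.** Iridium locates the nuclei, and the composite shows how far each cell extends.

6. **Confirm that the composite covers the specimen.** View it over the nuclear image for each cell line and look for nucleated regions with little composite signal. Antibodies outline only cells that carry their targets. If regions are missed, add a well-stained channel that marks them.

7. **Run controls if anyone later needs silver.** Compare adjacent sections given iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between, and look for flakes in the overlays. Count water as a fix only if flakes form with TBS and disappear with water.

For the present series, proceed without silver and accept the outline once it passes step 6.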